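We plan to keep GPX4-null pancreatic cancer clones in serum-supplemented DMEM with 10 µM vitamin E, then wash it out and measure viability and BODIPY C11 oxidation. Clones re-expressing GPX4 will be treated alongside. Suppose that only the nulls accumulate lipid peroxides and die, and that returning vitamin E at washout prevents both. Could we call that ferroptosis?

An off-target mutation is the familiar worry, and your re-expressing clones answer it. A subtler risk is naming a death from the pathway that was disturbed, which misleads when the missing component has other vital jobs. Removing GCLC takes away glutathione itself, and the cells can die largely by apoptosis. Glutathione ethyl ester may not replenish them, and cloning can need fresh 3 mM glutathione plus 100 µM β-mercaptoethanol, glutathione alone giving only brief growth. Labs differ on this, so check it directly in any GCLC knockout.

Your cells, however, retain glutathione synthesis and lack the enzyme that removes lipid peroxides. GPX4 knockouts do die by ferroptosis, and 10 µM vitamin E supports them. Peroxide accumulation and its rescue would be direct evidence of that route. Keep your medium, run the washout as planned, and report that result as ferroptosis.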